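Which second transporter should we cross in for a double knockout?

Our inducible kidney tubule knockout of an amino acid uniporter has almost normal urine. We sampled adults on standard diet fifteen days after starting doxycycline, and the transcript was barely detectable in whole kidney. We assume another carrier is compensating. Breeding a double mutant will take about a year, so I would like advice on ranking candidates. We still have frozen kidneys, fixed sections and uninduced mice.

Hold off on the cross, because you have not yet shown that there is a loss to compensate for. In long-lived tubular cells, transporter protein can survive its transcript by weeks. On day 15, the carrier doing the work may have been the one you deleted.

Co-stain your sections for the target and B0AT1. If you can separate cortex cleanly from the frozen kidneys, blot its membranes apart from medulla, which may lose the protein sooner. Compute 1 − (normalized knockout signal/normalized control signal), and look for roughly 90% loss.

Next, induce a fresh, age-matched cohort with doxycycline on days 0–10 and 28–30. Feed isocaloric 18% or 40% casein from day 28, since normal intake may never exceed spare capacity. After cage habituation, run a complete urinary panel on days 35–36 and recheck cortical protein. Five weeks is only a starting point with thin support, so wait longer if protein persists.

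If depleted mice still excrete little under that load, redundancy becomes a reasonable bet. Then rank candidates by shared substrates, segment and membrane.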